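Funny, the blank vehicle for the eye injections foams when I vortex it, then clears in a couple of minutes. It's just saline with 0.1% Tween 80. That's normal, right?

Yes, that's normal. Tween 80 is a surfactant, and 0.1% is plenty to hold the air you whip in by vortexing. Foam that collapses in a couple of minutes and leaves a clear solution is just what you'd expect, so go ahead and use it.

The only practical nuisance is that bubbles in the syringe can take up a good part of a small eye dose. A few habits make that easy to avoid:

1. Mix the blank by swirling or gently inverting it. Once the Tween has dissolved, there is nothing to resuspend.

2. If you vortex it to match the handling of your drug formulation, let the foam fall before drawing up. A few seconds in a benchtop centrifuge speeds that along for the blank.

3. Draw slowly with the needle tip well below the surface, since pulling hard through a fine needle encourages bubbles. Take a little extra, tap any air to the top, and prime the injection needle before setting the final volume.

4. If your drug is a suspension in the same vehicle, don't spin it or leave it standing until the foam clears, because the particles will settle. Foam can also hold particles and make doses uneven, so do any hard mixing early, then roll or invert the vial just before each draw.

You would only need a fresh batch if the liquid itself stayed cloudy at room temperature, changed color or showed particles after the bubbles had gone.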